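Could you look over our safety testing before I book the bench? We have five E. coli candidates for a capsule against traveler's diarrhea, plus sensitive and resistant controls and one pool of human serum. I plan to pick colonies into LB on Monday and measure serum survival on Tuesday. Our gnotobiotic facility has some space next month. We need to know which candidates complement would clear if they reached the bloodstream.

The usual approach is to test LB cultures alone, and it can make a strain look safer than it is. An E. coli that dies in serum after LB growth can multiply there after growth in glucose minimal medium. The shift differs among strains, so you cannot correct for it afterward.

1. Grow every candidate and control in both LB and M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. This is the essential change. Wash starters before diluting 1:100. Leave out iron, yeast extract and casamino acids, supplying only what a strain requires.
2. Incubate at 37°C for 16–24 hours, matching growth phase with growth curves.
3. Wash twice in PBS and dilute to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Proceed promptly, with no recovery in broth.
4. Use the mouse space, starting with candidates whose media disagree. Colonize germ-free mice with one strain for five days, suspend fresh feces, spin slowly to remove debris, and wash the bacteria. Assay them uncultured, because regrowth may erase their gut-adapted state.
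5. Add one part cells to nine parts normal or heat-inactivated serum from your pool. Plate at zero, one and three hours.
6. Calculate F = CFU(t)/CFU(0), without capping it. Values below one mean killing, those near one mean persistence, and higher ones mean replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).
7. Verify the controls in both media and repeat on separate days. Report every condition and judge each candidate on its highest survival.

Expect fecal cells to resemble the M9 cultures, although that rests on a few strains in mice without other microbiota, which is why step 4 matters. Growth in serum flags a hazard but does not prove gut escape or disease.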